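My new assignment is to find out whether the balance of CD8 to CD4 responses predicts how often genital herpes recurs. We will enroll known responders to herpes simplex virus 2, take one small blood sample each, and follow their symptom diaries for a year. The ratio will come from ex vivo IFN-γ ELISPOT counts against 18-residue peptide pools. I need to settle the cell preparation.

Two depletions would cost me double the blood, and selecting CD4 cells on beads would lower their counts and inflate my ratio. CD8 cells left on M-450 beads, however, give about the same counts as CD4-depleted PBMCs for these known responses. Near the detection limit, I would need to compare the preparations first. A single peptide dose would also skew the ratio by shortchanging one subset. I will therefore separate once with anti-CD8 beads, testing bound cells at 3.3 µg/ml per peptide for CD8 and unbound cells at 0.33 µg/ml for CD4.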